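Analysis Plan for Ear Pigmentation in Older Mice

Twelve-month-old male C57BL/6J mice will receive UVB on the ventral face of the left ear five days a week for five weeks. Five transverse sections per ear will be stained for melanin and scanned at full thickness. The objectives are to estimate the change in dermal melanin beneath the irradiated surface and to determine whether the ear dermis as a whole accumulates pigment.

The customary first choice would be to subtract each ear's shaded face from its exposed face. We will not use that estimate, because shaded dermis can lose melanin during repeated exposure. If the loss balances the gain, subtraction doubles the apparent effect.

The reference will instead be age-matched, sham-irradiated males, processed in the same staining runs with identical thresholds. Dermis and epidermis will be segmented on each face. Melanin area per millimeter of ear length will be averaged per animal, with area fraction also recorded.

Three ratios of treated to sham group means will be reported, covering ventral dermis, dorsal dermis and both combined. Each will carry a 95% confidence interval obtained by bootstrapping animals. The epidermis will be analyzed separately in the same way.

Accumulation will be claimed only if the combined value rises. Opposing changes with a steady total will be described as an altered distribution, without implying pigment migration or exact conservation. Because evidence for shaded-face loss is limited to one laboratory, the dorsal ratio will test whether it occurs under our conditions.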